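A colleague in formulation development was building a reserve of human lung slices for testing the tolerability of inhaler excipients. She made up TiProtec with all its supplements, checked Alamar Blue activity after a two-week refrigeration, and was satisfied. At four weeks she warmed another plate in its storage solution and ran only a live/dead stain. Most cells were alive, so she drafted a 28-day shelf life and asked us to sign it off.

The metabolic penalty from TiProtec's iron chelators emerges in lung slices after the second week, and membrane stains do not reveal it. Her functional check was thus too early, and her late check measured the wrong property. Relative to slices stored without chelators, hers could have about half the activity at three weeks and a fifth at four. That would leave little signal for detecting harm from an excipient.

We should withhold approval and ask her to drop deferoxamine and LK 614 from stock intended for these longer holds. Because the supporting evidence is narrow, she should keep a donor-matched set in her original recipe for confirmation.

She needs a baseline after overnight culture, followed by the full 28 days at 4 °C. Both sets should then warm for three hours at 37 °C in their own solutions before triplicate, two-hour Alamar Blue assays. The deciding figure is 100 × (day-28 signal − blank) / (baseline − blank). If roughly half of fresh activity is insufficient for her screen, she should shorten the shelf life.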